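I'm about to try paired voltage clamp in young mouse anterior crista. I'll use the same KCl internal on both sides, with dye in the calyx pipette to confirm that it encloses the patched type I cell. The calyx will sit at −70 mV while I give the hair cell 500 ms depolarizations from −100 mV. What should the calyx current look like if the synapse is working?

Best answer. Patching a mismatched pair is the usual beginner's fear, but your dye settles that.

Less obviously, you're stimulating with a tube of excitatory solution parked beside the cell you're listening to. Whenever such a tube loses its seal, voltage steps can expel its contents, so success and failure may both give orderly responses.

A working synapse should give a graded inward current with fast and slow parts. Unfortunately, so does an unsealed hair cell pipette, probably by driving K+ onto the calyx. You could easily keep a lost cell as your best example.

Expect a real response to build gradually, drop abruptly on repolarization, and then decay in several phases. The imitation jumps equally at both ends. Step the calyx by +10 mV too, since a slow time constant within roughly 10% of the evoked one favours the artifact.

Those signatures rest on few examples, so trust the simultaneous hair cell trace most. With leak subtraction off, look for capacity transients on ±10 mV steps around −100 mV, and for voltage-gated currents and tails on larger steps. If these have given way to a straight current-voltage line through zero, leave those sweeps out.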